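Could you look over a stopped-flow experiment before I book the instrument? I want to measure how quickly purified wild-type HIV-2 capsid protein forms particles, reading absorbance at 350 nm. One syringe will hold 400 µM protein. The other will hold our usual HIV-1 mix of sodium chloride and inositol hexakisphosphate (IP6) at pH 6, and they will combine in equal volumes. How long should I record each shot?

A turbidity trace from HIV-2 capsid protein depends on which anion is present. Chloride is likely to leave it flat however long you record, even with 3 M NaCl and IP6, whereas 1 M glutamate gives a rise in seconds to minutes. Faster mixing will not change that.

Fill the second syringe with 2 M potassium glutamate and 2 mM IP6, and buffer both syringes with 50 mM potassium HEPES at pH 7.0. Mixing then delivers 200 µM protein, 1 M glutamate and 1 mM IP6. Neutral pH lets you time the growth of cones and tubes. At pH 6, which suits HIV-1 cones, you would chiefly be timing sphere formation.

Work at 37 °C, subtract a shot without protein, and follow the first reaction for an hour before choosing a shorter window. For rises too steep to compare, drop the final glutamate to around 0.7 M.

Experience varies between labs, so test this with a matched chloride shot. Examine the products by electron microscopy as well, since aggregates also scatter.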